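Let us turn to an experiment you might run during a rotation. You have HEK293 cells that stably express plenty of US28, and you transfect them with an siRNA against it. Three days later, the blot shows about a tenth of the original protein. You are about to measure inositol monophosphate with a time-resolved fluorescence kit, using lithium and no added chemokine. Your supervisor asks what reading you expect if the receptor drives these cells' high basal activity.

If you answer ten percent, you may be about fivefold too low, and you could end up crediting the excess to some other receptor. Expect roughly half the signal to remain.

US28 is so active without ligand that cells behave as though they have a large receptor reserve. The likely reason, though it is unproven, is that a small amount nearly saturates G protein or phospholipase C. Your siRNA mostly removes protein that was contributing little. Even a receptor you can no longer see on a blot may signal strongly.

So what should you do? Titrate the siRNA, and quantify protein at each dose against a dilution series of control lysate. Convert fluorescence to concentration with the kit's standards. Subtract the value for cells that never had US28, then divide by the similarly corrected value for control siRNA. Plot that fraction against the fraction of protein left.

Trust your curve over my estimate of half, which rests on limited evidence. And if you need the activity gone, use a knockout.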